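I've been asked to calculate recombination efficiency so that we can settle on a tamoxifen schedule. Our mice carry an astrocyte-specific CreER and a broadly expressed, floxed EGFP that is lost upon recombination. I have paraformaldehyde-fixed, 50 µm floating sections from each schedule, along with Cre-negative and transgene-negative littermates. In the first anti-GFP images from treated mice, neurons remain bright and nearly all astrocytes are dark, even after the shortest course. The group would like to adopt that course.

This decision treats every dark astrocyte as a recombined one, so I first need to know that I can see GFP in astrocytes that still have it. Bright neurons don't settle that. Fixation probably masks epitopes, and thin, dimmer cells would drop out first, making a poor schedule look efficient. Neither a blank negative control nor good antibody penetration would warn me. My crucial test is whether heat reveals more positive astrocytes, starting with the Cre-negative reporter mice.

I'll sort adjacent sections from each animal into two sets, with transgene-negative tissue in both. After washing, one set goes into 0.1 M Tris, pH 8.0, with 50 mM glycine at 80°C for 15 minutes. I'll let it cool and rinse it in 0.1 M phosphate buffer. The other set gets no heat.

Both then block for 12 hours at 4°C in phosphate buffer with 0.4% Triton X-100 and 10% horse serum. Primaries follow in that solution for another 12 hours at 4°C, starting at 1:1,000. I'll pair rabbit anti-GFP with NeuN or GFAP antibodies from another host, adding S100β for cortex, where GFAP misses many astrocytes. I won't rely on native fluorescence, which heat may weaken. Then I'll wash, apply fluorescent secondaries at 1:1,000 overnight at 4°C, wash and mount.

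I'll use one confocal configuration sensitive enough for faint astrocytes, take thresholds from the matching transgene-negative sections, and check that morphology and markers survived. For each region and cell type, I'll divide double-positive cells by all marker-positive cells.

Support for heating is only qualitative, so I can't borrow a correction factor. If it raises my fractions with blank negatives, I'll use it for every group, and if it adds nothing I'll drop it. Only once Cre-negative astrocytes stain reliably will I estimate efficiency as 1 − (treated astrocyte fraction ÷ Cre-negative astrocyte fraction) and recommend a schedule.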